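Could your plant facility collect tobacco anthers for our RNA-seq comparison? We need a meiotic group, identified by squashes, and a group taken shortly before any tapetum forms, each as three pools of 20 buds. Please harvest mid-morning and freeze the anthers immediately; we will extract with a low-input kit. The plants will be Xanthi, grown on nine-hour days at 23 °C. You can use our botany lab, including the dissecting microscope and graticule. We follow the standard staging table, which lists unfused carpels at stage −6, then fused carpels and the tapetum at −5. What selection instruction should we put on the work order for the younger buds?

Under the dissecting microscope, the collector will see whether the carpels have fused and how long the bud is. The label on the tube will claim something different, that the anther wall has not yet formed a tapetum. The only connection is a table in which events in two separate organs share a stage number.

Does that connection hold for these plants? Carpel fusion does not cause tapetum formation, and their relative timing may shift with cultivar and growing conditions. Nothing here shows that the table fits Xanthi on nine-hour days at 23 °C. With only one stage of margin, a small shift would put tapetal cells inside buds with unfused carpels. The table may also mark when the layer becomes obvious, somewhat after it begins forming.

Would anyone notice the error? Squashes verify the meiotic group directly, but they destroy the arrangement of wall layers, so cannot verify the younger one. After pooling and extraction, early tapetal transcripts could mean either expression in precursors or wrongly staged buds. That ambiguity would undermine the comparison.

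The remaining arrangements look sound. A fixed harvest time limits daily variation, immediate freezing protects the RNA, and pools of 20 with a low-input kit address the small amount of tissue.

So the work order needs a size limit established on these plants. Before the main harvest, measure about a dozen buds spanning stage −6 and the stages on either side, then examine stained transverse anther sections under a compound microscope. If buds with unfused carpels consistently lack a tapetum, use their length range. If some already have one, move down to the largest size class that consistently lacks it.

The instruction should then read: “Collect younger buds only within the graticule length range shown by sections of this batch to precede tapetum formation. Do not select on unfused carpels alone.”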